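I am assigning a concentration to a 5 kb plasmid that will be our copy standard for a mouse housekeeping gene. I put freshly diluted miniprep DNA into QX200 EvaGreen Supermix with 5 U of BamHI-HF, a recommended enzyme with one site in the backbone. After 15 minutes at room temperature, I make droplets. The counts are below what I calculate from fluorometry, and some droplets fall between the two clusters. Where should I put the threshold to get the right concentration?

A plasmid is counted reliably only if it amplifies well, and supercoiled molecules often do not. Yours may still be supercoiled, because BamHI-HF can barely cut in that mix at room temperature despite being recommended. Moving the threshold would leave that cause untouched.

After confirming that the site lies outside your amplicon, set up a pair of 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. Leave one out for 15 minutes while the other sits at 37 °C. Load them on agarose next to untreated plasmid and a digest in the supplied buffer. Look for the fast supercoiled band to give way to a 5 kb linear band.

I expect only the warm tube to match the digest, but the evidence is slim, so let your gel decide. If it does, warm your assay reactions before making droplets and confirm that blanks gain no positives. Otherwise, digest separately or test ScaI-HF, if your map permits. It can cut at room temperature, though some circles may remain. Keep making fresh dilutions, since digestion cannot reverse storage losses.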